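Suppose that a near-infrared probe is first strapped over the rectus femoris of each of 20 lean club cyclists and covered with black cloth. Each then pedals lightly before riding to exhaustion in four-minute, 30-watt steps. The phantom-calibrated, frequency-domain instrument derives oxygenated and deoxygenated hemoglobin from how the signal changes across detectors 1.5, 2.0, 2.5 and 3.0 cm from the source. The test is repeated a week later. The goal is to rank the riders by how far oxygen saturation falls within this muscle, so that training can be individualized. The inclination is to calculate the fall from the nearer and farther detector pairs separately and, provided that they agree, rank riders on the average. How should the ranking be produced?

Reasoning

A small fall in saturation could mean that a rider's muscle stays well supplied with oxygen, but could it also come from the tissue above it? Skin blood flow rises as riders heat up. However, a thin surface layer attenuates light about equally at all four detectors, so it largely cancels from the slope across distance. Nor do differences in scattering trouble me much, since a frequency-domain instrument measures scattering.

What about fat? Even lean cyclists can carry anywhere from roughly three to ten millimeters of skin and fat over this muscle. The light samples mainly the upper centimeter or so, and fat consumes little oxygen, so its saturation barely falls during exercise. If muscle supplies 80 percent of the signal in one rider and 50 percent in another, an identical 30-point fall reads as roughly 24 and 15. That could easily reorder the riders, and it would repeat faithfully a week later because the fat would be unchanged.

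Would agreement between the detector pairs rule this out? Their midpoints are 1.75 and 2.75 cm. Sampling depth grows roughly with the square root of separation, so the farther pair looks only about a quarter deeper, a matter of millimeters. Both can therefore be substantially diluted. The farther pair should show a somewhat larger fall, but each slope rests on two detectors just five millimeters apart, and small coupling errors could obscure that difference. Agreement would be weak reassurance, and averaging would preserve the shared bias.

I am fairly confident that the simple average risks ranking riders partly by thigh fat. I would measure skin and fat thickness under the probe with ultrasound, calculate each fall from all four distances, and average the two visits. Then I would rank riders on the fall adjusted for thickness by regression, treating differences smaller than the week-to-week variation as ties.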